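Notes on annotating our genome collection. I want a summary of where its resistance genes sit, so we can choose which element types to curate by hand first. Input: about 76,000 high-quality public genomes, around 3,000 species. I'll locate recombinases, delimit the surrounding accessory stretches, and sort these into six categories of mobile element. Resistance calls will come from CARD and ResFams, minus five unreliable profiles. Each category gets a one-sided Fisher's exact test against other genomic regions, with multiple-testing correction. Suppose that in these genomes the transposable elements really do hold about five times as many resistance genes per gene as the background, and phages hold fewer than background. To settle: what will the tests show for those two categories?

If I imagine having curated the wrong category first despite clean quality checks and corrected p-values, my first suspect is the collection itself. Public genomes over-represent clinical bacteria, and repeatedly sequenced clones count the same resistance transposon many times, which Fisher's test cannot see. That could inflate the ratio relative to bacteria in nature. But the question concerns these genomes, where the fivefold enrichment is stipulated to be real. Sampling limits how far I can generalise, but it doesn't undermine a curation priority for this collection.

Working back another step, I reach the boundaries. Transposons often sit inside conjugative elements or beside prophages, so an accessory stretch could credit their cargo to the wrong category. To erase a fivefold enrichment, I would have to lose roughly four-fifths of the resistance calls from transposable elements, or dilute them with several times as many unrelated genes. Errors that large seem unlikely, although I would inspect nested elements early in curation.

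Finally, I could misread the output. A one-sided test for enrichment cannot report depletion, so a nonsignificant phage result would not mean that phages match the background. That matters for the wording of the summary, but not for choosing what to curate. Power is ample, since 76,000 genomes at roughly 3,000 to 4,000 genes each give a few hundred million genes.

I expect transposable elements to be overwhelmingly significant after correction, with an odds ratio near five and a p-value that may underflow to zero. Phages will show no enrichment, with an odds ratio below one and a p-value at or near one. I would report both odds ratios, use a lower-tailed or two-sided test if I wanted to claim phage depletion formally, and curate transposable elements ahead of phages.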